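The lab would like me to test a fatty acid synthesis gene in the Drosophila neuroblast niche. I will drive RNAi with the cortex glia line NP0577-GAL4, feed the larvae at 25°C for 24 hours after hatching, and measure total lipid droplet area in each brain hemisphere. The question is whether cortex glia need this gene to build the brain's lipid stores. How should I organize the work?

I should count the cells that NP0577-GAL4 labels under these conditions before putting "cortex glia" in any conclusion. In the hemispheres of fed, day-old larvae, it labels all cortex glia and some other glia as well. A change in droplet area could originate in those others. A total for the hemisphere won't reveal where the gene was needed, however many brains I measure.

I'll start by crossing our stock to UAS-histone-RFP alongside the RNAi cross. Both sets of larvae will get the same food, the same 25°C incubator and the same 24 hours from hatching. Pictures of older larvae or the nerve cord would answer a different question.

After dissection, I'll stain for Repo and collect complete stacks of about ten hemispheres. At roughly 100 glia each, that means about a thousand nuclei, which is a modest job.

I'll classify them all before opening the RFP channel, so that the reporter has no say in their identity. Going by morphology and position, I'll look for subperineurial glia at the brain surface, cortex glia between neuroblasts and neuronal cell bodies, and neuropil glia where the neuropil begins.

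Only then will I mark each nucleus positive or negative. Dividing positives by the total within each subtype tells me how fully that subtype is covered. Dividing positive cortex glia by all positive cells tells me how well the driver's name describes its pattern. I need both, because complete coverage of cortex glia says nothing about what else is labeled.

Those numbers give me candidates. Choosing among them takes another experiment, such as repeating the knockdown with a verified driver or GAL80 that spares the other glia. A droplet change that remained would support the cortex assignment.

For the first report, I'll attribute any effect to NP0577-GAL4-expressing cells and spell out each subtype that my counts show to be substantially labeled.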